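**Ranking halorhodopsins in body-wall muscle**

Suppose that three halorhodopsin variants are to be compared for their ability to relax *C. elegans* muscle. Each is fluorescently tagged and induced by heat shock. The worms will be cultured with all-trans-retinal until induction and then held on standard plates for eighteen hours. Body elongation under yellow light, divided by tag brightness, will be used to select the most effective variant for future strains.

A useful ranking requires that each variant have the retinal it needs. Dividing by brightness cannot ensure this, because an opsin's tag fluoresces even without the cofactor.

With heat-shock Arch, withdrawal within three hours of induction eliminates light-induced paralysis, whereas continued feeding gives about 90% responders by twelve hours. Withdrawal at 24 hours is tolerated for another day. Free retinal may run out early while opsin-bound retinal persists, or the additional day of feeding may lay down a reserve.

Halorhodopsins also require retinal, although their timing need not match that of Arch. For each variant, divide one induced batch into three groups of about fifteen worms: continuously supplemented, never supplemented, and withdrawn as planned. Measure elongation in all three at eighteen hours. If withdrawal weakens the response, feed that group retinal for three hours and measure again before blaming the construct.

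Standard holding plates are acceptable only if they match continuous feeding for every variant. Otherwise, recover all three strains on bacteria containing 500 µM retinal and base the ranking on those animals.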